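Washed red blood cells can burst in plain buffer. Added protein protects them, probably by coating surfaces and membranes. So when you test a protein for lysis and subtract the buffer wells, you may subtract its real activity too. Albumin gives a fairer zero.

Or take malaria parasites engineered to lose a transport protein when a drug is withdrawn. Those kept on the drug can already transport poorly, possibly because expression is incomplete, so withdrawal seems to do nothing. In both cases, the control has already moved in the direction being tested.

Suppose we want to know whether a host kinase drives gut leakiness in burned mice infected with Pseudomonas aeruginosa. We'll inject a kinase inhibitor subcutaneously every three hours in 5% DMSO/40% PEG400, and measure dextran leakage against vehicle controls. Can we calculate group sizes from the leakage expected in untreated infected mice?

Again our baseline is manipulated, and may use up the available response. These solvents inhibit Pseudomonas and dampen inflammation, and frequent injections, even far from the wound, can roughly halve leakage. Like the impaired parasites, our controls have less left to lose. We would use too few mice and might wrongly dismiss the kinase.

Unlike the red cell assay, this isn't cured by switching baselines, because a saline comparison credits the inhibitor with the solvents' work. Matched controls can't restore the masked effect either. So choose for inactivity first: try 10–20% w/v cyclodextrin, pilot it against saline in infected mice, and size the groups from that pilot. If the solvents are unavoidable, minimise exposure and keep both controls. At equal scatter, half the difference needs about four times the mice.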